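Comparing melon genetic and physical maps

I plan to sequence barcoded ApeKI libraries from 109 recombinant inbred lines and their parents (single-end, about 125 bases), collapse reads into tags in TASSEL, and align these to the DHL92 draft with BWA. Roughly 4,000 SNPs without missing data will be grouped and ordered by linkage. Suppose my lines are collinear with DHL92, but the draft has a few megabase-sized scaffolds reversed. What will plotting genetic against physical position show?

Each chromosome should show a mostly rising curve, interrupted by short stretches of negative slope where scaffolds are reversed, provided those scaffolds lie in regions that recombine. This assumes you orient each linkage group to match its chromosome.

The reversals show up because the two axes get their order independently. A tag aligns just as well to a reversed scaffold, but receives a mirrored coordinate within it. Linkage ordering uses the segregation in your lines and recovers the true order. Genetic position therefore jumps up at one scaffold boundary, runs backwards across it, and rejoins the main trend at the other. Since your lines are collinear with DHL92, there is no real inversion to suppress recombination there.

Your resolution should be sufficient for this. Roughly 4,000 SNPs over about 350 Mb gives around 11 markers per megabase. At a rough average of 3 to 4 cM per megabase, 109 selfed lines should supply some six to nine breakpoints per megabase, enough to establish direction on a typical scaffold of that size.

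The curves will be steep along the chromosome arms and nearly flat around the centromeres. A reversed scaffold within a flat region may go unseen, because its markers cosegregate. Elsewhere, the descending stretches should match scaffold boundaries, and flipping those scaffolds should restore a steadily rising plot.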